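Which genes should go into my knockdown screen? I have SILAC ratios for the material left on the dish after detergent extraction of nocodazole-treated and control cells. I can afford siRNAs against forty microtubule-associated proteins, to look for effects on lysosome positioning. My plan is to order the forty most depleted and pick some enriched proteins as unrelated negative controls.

Keep the enriched proteins as possible relocators, and image them before choosing controls. Your residue includes nuclei, so each ratio reflects net movement among all retained structures. Nocodazole strips out tubulin yet can enrich dynein, dynactin, BICD2 and LIS1, apparently through recruitment to the nuclear envelope. Your "unrelated" controls could thus include the motor that pulls lysosomes inward. Flag complexes whose members rise together, then look for nuclear rim staining with and without drug, before and after extraction. Check your own line, because evidence across cell types is thin.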